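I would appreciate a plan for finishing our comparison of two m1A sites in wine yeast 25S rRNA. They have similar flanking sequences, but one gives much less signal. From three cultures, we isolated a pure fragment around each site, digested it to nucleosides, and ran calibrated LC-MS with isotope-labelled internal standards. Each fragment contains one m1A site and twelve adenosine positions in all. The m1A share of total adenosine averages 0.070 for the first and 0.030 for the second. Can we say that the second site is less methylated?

Yes, provided the cultures agree. A weak signal is ambiguous when it comes from reverse transcription stops and mismatches, because the enzyme can copy m1A as though it were unmodified, at a rate that depends on the site. You measured free nucleosides against labelled standards. After digestion, m1A is the same compound whichever fragment it came from, so the ordinary comparison holds.

1. Multiply each ratio by the twelve adenosine positions. The first site has an occupancy of 0.070 × 12 = 0.84, and the second has 0.030 × 12 = 0.36.

2. Repeat that calculation for each culture, and plot the individual values with their mean and spread.

3. Take the difference between sites within each culture, since the measurements are paired, and give a confidence interval for the mean difference. The average gap of 48 percentage points is well beyond the roughly 10% error typical of this assay.

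4. Report that the sites are about 84% and 36% methylated under your growth conditions, and describe the fragment isolation and standards in your methods.

The data already in hand are sufficient for this analysis.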